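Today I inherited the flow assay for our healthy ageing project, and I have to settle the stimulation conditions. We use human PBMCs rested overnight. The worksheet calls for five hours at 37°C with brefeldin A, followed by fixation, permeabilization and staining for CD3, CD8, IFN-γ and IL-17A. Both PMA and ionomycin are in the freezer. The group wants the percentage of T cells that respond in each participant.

The standard recipe is PMA plus ionomycin, and its weakness is that people carry the need for both into every T cell assay. In a 30-minute IκBα or phospho-p65 stain, that leads them to expect a partial response to PMA, when protein kinase C stimulation actually moves practically the entire T cell population, along with the B cells.

Does that concern touch this worksheet? Our antibodies detect cytokines accumulated over five hours. Strong production of those takes calcium signaling as well as protein kinase C, so here the reason for including ionomycin really applies. Leaving it out would make me undercount capable cells, even with their NF-κB switched on.

I'll go with the ordinary combination, 50 ng/mL PMA and 1 µg/mL ionomycin, and run a matched vehicle tube containing brefeldin A for each participant. After gating single T cells, I'll set cytokine gates from that tube and report background-subtracted percentages. Plenty of negative cells will be normal, because only some T cells have differentiated to make either cytokine.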